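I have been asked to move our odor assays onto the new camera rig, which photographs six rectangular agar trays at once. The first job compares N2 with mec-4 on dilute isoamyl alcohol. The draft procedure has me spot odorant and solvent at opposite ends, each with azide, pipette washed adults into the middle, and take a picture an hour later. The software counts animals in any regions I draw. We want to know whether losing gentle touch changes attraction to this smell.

I should load the worms onto bare trays and hold back the odorant for 15 minutes. Washed mec-4 animals stay clumped for about that long, and a camera changes nothing about it. Under the draft procedure, N2 would follow a fresh gradient while the mutants waited and the odor spread, so I could mistake lateness for weak attraction. Masking the middle of the image would not give them that exposure back.

For both strains, then, I will blot, wait, and check on screen that the animals have separated. Next come 1 µL each of odorant and solvent. Five minutes later I will add 1 µL of 1 M azide per spot, since azide present from the start could catch wanderers.

The final picture moves to 150 minutes, with the rig held at 18–22°C. I need two equal regions around the spots, counting paralyzed worms for (odor − control)/(odor + control), plus the fraction trapped.

The bias is inferred, and these timings were not developed for trays. I will film dispersal first and confirm that solvent-only trays score near zero.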